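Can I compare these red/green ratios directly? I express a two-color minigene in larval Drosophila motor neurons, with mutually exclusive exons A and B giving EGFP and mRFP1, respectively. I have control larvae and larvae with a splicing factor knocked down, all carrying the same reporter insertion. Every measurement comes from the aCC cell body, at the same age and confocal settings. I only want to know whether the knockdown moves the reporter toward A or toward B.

Best answer: Calculate background-subtracted log2(red/green) for each cell, average within each larva, and compare genotypes with a two-sided test. An increase means a move toward B.

Location would be a concern if one group were measured in terminals and the other in somata, because terminals can favor the dominant exon more strongly. You would then need matched compartments, plus a color-swapped construct to investigate the shift. All your readings come from the same identified soma, however, and the shared red/green detection factor cancels between genotypes. Your direct comparison is fine.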